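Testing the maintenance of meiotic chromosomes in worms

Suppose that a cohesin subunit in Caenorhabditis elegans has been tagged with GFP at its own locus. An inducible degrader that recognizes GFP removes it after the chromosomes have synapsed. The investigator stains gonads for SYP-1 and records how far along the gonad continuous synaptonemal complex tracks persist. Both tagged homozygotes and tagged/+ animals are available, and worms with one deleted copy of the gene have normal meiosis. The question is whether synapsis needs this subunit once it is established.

The most important choice is the negative control, which must be an animal in which none of the target is destroyed. An induced tagged/+ worm fails this requirement.

The healthy deletion heterozygote shows that one allele supplies enough protein to build the structure. It says nothing about removing subunits from a structure already built. If an attachment depends on several complexes, losing one might break it, although this mechanism is unproven. With cohesin, allow for heterozygotes showing around half the full phenotype, all of which would vanish from an estimate that used them as its reference.

Proceed as follows.

1. Use induced tagged homozygotes to measure full loss.
2. Obtain tagged homozygotes without the degrader, as siblings or from a parallel cross, and give them the same treatment. They are the negative control.
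3. Induce the degrader in untagged worms to detect toxicity.
4. Examine uninduced deletion/+ worms to detect dosage effects.
5. Include induced tagged/+ worms as a partial-loss group, with degrader-free counterparts of their own.
6. Verify that synapsis was normal before induction and that the negative, toxicity and dosage controls agree.
7. Score about 30 gonads per genotype, using a fixed definition of track loss that disregards residual dots. Compare each group with its matched control by a Mann-Whitney test.
8. Confirm the result by TEV cleavage at two separate positions. If heterozygotes are affected by both cleavage and degradation, toxic fragments are an unlikely explanation.

The expectation of an intermediate phenotype comes from transgenic cohesin in fly oocytes, and findings elsewhere are mixed. Endogenous tagging may change the vulnerable share of the protein, and rapid exchange might let wild-type subunits fill the gaps. Use step 5 to find out what happens in your strain.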